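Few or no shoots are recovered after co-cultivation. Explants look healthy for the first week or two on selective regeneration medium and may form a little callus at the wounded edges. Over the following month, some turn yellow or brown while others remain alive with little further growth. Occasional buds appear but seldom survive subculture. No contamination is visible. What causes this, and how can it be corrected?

Most likely, too few regeneration-competent cells are being stably transformed. Slow decline is the normal response of untransformed tissue to selection, and short-lived buds are usually escapes or chimeras.

To separate the causes, culture inoculated and uninoculated explants with and without selection, and score a GFP or intron-GUS reporter at four days and four weeks.

- Little early expression indicates poor delivery. Use younger, freshly wounded tissue, 100 to 200 µM acetosyringone and two to three days of co-cultivation at about 22°C, or change strain.
- Expressing sectors that grow and then die suggest excessive or incorrect selection. Confirm the plant marker, delay selection by five to seven days, and use the lowest dose that blocks control shoots.
- Poor regeneration in untreated controls implicates the medium, donor tissue or genotype. Optimise explant age and hormones first.
- Poor regeneration after inoculation, even without selection, indicates bacterial or antibiotic injury. Lower the inoculum to an OD600 of 0.1 to 0.3 and try timentin in place of cefotaxime.
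- Expressing callus that never forms buds suggests that the wrong cells are being transformed. Wound where shoots normally arise, or change explant. In some genotypes, infected tissue may also need different hormones, even when controls regenerate well. To check, screen inoculated explants under selection with another auxin (such as IAA in place of IBA) in small dose steps, keeping each medium through shoot formation and counting expressing shoots.

Subculture every two weeks, and leave buds attached to some parent tissue until about 1 cm tall. If nothing helps, run an amenable genotype alongside or try a regeneration promoter such as GRF4-GIF1.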